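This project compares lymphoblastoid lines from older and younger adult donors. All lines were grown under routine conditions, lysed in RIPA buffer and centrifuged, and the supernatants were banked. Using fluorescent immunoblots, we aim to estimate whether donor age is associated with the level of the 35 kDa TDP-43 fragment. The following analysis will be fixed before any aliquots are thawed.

Unstressed cells hold little TDP-43 in cleaved form, so the fragment yields at best a faint band beneath a strong one. Whether it registers depends heavily on the antibody. The customary Proteintech 10782-2-AP may register only intact protein, immunogen overlap notwithstanding, making different groups look alike. We will accordingly start with Abcam ab57105.

That choice rests on sparse evidence from other cell types, with conflicting experience among laboratories. A pilot on pooled lysate will test both reagents. Donor samples will proceed only if the fragment could fall by more than half and still be measured.

We will use 4–12% gels, wet PVDF transfer, overnight primary at 1:1,000 and 4°C, and near-infrared anti-mouse detection. Every gel will contain both age groups. Separate exposures will provide unsaturated, locally background-corrected readings for each band, with the fragment region inspected for bleed from above.

Both species will be divided by loading control, and fragment also by intact protein. Each ratio will be scaled to the younger group's mean. Differences will be interpreted as soluble levels, without inferring cleavage rates.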